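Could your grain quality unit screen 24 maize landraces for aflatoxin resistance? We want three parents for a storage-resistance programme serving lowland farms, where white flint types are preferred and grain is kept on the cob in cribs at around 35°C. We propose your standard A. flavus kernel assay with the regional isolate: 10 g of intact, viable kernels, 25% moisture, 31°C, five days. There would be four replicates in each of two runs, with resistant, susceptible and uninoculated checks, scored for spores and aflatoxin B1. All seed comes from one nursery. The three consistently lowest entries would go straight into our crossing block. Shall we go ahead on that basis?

Seed from one nursery removes much of the environmental variation between entries, and two replicated runs with checks should expose an unreliable assay. The regional isolate is relevant, and measuring B1 directly avoids mistaking poor sporulation for low toxin. Landraces are heterogeneous, but eight samples of a few dozen kernels each should give a usable population average.

So the ranking could be entirely repeatable. How might its winners still produce disappointing varieties several seasons later?

Intact kernels can resist infection through surface wax and a sound pericarp, as well as through defences inside the living seed. This assay rewards both without separating them. In a warm lowland crib, weevils, grain borers and moths commonly breach that surface, adding to damage from the field and harvest. An entry protected mainly by its coat could rank first in both runs and then accumulate toxin readily on farms. The checks would give no warning, because their kernels are intact too.

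Temperature adds a smaller uncertainty. Testing at 31°C favours toxin production and helps separate entries, but 35°C alters both fungal metabolism and seed physiology, so the order may shift. The high moisture concerns me less, since it provides a deliberate challenge resembling cobs loaded before they have dried.

What about the preference for white flint? Colour and texture can be selected in the progeny, provided resistance is followed alongside them, so I would not exclude useful donors now. The expensive step is committing the crossing block to three parents whose protection might disappear with the first insect hole. Examining that takes only another short incubation and toxin analysis.

We should run the screen as proposed, but hold the choice of parents until the best eight have been retested at 35°C, with intact and uniformly wounded kernels alongside the same checks. If the original three stay low in both conditions, cross them. If they do not, substitute entries that do, and if none withstands wounding, seek another donor before building the storage programme on this material.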